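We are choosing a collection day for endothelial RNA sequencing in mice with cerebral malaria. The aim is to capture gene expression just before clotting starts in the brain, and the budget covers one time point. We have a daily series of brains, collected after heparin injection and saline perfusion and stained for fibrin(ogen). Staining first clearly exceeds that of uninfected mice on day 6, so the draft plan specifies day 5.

Establish onset without perfusion before booking day 5. The earliest coagula move and dissolve, so heparin and flushing probably erase them. Your "pre-clotting" RNA could come from vessels already exposed to days of coagulation.

1. Image living, heparin-free mice from the first days of infection, with uninfected controls. This matters most, because perfused controls cannot show what was flushed away.
2. Give 100 µL of green fluorescent fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours ahead to make aggregates bright. Outline plasma with 2% Evans blue (4 mL/kg intraperitoneally).
3. Take two-photon stacks through thinned skull at four to six sites, plus 15–45-minute recordings to catch passing events.
4. Count moving and fixed clots separately for each mouse, then perfuse and stain. Washout has not been directly tested, and this checks whether sections miss a stage.
5. Collect RNA before the first excess of coagula, sampling earlier if your first session is positive. This date applies to superficial cortex, so deeper tissue needs unperfused sections.

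Keep day 6 as the date of detectable perfusion-resistant deposits.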